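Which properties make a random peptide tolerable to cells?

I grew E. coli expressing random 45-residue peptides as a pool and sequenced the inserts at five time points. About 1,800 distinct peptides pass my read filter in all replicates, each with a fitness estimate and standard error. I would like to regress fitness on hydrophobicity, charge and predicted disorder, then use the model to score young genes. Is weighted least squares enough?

Best answer: First find out how many independent peptides you have. Mutation and uneven library construction create near-identical relatives that clear read filters in every replicate. One family can supply a fifth of your rows, letting a single ancestor's quirks set your slopes and every gene score derived from them. That fraction rests on little evidence, so count your own.

Calculate pairwise Hamming distances, including the constant flanks, or edit distances if lengths vary. Run single-linkage clustering at many cutoffs and pick one where membership stops changing. If it never settles, inspect alignments and report several cutoffs.

Then fit your regression with family as a random effect. For an interpretable R², give each peptide the weight w = 1/SE², reduce each family's fitness and predictors to Σwx/Σw, and refit with weights Σw. Because numerous singletons shrink mixed-model residuals, also confirm the conclusions using only each family's highest-weight member.

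If all clusters are singletons, your original plan stands. Either way, the model describes detectable peptides, which probably underrepresent harmful ones.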